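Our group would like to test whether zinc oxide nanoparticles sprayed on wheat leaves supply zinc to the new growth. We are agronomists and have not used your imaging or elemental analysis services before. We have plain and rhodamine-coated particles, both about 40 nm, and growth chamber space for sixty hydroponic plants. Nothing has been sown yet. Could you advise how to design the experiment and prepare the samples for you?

Make zinc in new leaves, measured by ICP-MS, your main readout. Rhodamine can detach, so fluorescence alone cannot prove particle movement.

Grow five groups of twelve: zinc-starved plants sprayed with surfactant alone, plain particles, coated particles or zinc sulfate, plus zinc-fed controls. Use four separate containers per group. At three leaves, apply about 500 mg zinc per liter, shielding the shoot center and nutrient solution, since stray spray mimics transport.

After two weeks, harvest new leaves, treated leaves and roots separately. Rinse in dilute EDTA and deionized water, dry at 65°C and weigh, so we can calculate total zinc. Aim for 200 mg per sample.

For confocal imaging, bring fresh leaves at one and three days, including unsprayed and dye-only controls. Send us pilot samples first to check background and washing.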